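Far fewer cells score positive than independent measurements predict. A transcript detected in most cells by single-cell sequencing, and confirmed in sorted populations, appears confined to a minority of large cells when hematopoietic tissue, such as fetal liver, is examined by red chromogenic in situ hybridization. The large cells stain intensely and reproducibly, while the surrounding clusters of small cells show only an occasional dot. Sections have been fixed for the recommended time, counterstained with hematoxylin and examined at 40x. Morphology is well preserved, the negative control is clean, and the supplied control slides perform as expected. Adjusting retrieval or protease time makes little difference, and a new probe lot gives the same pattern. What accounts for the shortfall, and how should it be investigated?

The likeliest explanation is that hematoxylin is hiding signal in the small cells. Erythroblasts and other small hematopoietic cells have dense nuclei and little cytoplasm, so most dots lie against dark chromatin. Megakaryocytes and hepatoblasts display theirs against ample pale cytoplasm. This would also explain why pretreatment and probe changes make little difference.

The quickest test is to examine the existing slides with a Texas Red or Cy3 filter, because Fast Red fluoresces. Dots appearing over small cells, but absent from the negative control, indicate masking. Heavy hematoxylin can also dampen fluorescence, so confirm on an adjacent section with little or no counterstain. Gill's I diluted to 10 to 25% for 15 to 30 seconds is a reasonable starting point, with scoring at 60x or 100x through the full section depth.

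The next possibility is low abundance. Sequencing can call a cell positive from one molecule, whereas a section samples only part of each cell. Compare transcript counts by cell type, remembering that dissociation loses large cells and releases RNA that can contaminate other populations.

Run Ppib and Polr2a on the same tissue, since supplied slides cannot establish sensitivity in these cells. If controls are readily visible in small cells but the target remains sparse, use fluorescent ISH on cytospins of sorted cells to obtain whole-cell counts.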